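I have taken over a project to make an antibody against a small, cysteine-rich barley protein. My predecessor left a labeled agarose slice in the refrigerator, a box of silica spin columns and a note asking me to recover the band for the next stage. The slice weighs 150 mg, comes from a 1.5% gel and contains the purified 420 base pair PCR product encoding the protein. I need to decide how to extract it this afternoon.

A hasty plan would treat this as a protein recovery, adding thiol and eluting in SDS, and would leave me with detergent in a sample headed for cloning enzymes.

I do remember why those measures exist. When denatured protein is melted out of agarose in iodide and bound to silica, much of it can fail to elute, possibly because it oxidizes and crosslinks during heating. About 1% DTT or β-mercaptoethanol added before melting helps in that situation, while adding it only to the eluent does not suffice.

But this band is a PCR product. The cysteines are only encoded in it, and there is no barley protein in the slice to aggregate. DNA comes off silica readily in low-salt buffer, so the ordinary kit procedure is the right one.

1. I will add the kit's dissolving buffer at its stated ratio. For a kit using three volumes, my 150 mg slice needs 450 µL.
2. I will warm it at about 50 °C, mixing occasionally, until no gel remains. This usually takes around ten minutes.
3. I will check the buffer's pH indicator, if it has one, and add isopropanol if the instructions call for it at this fragment size.
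4. I will load the column, spin it and discard the flow-through.
5. I will use the supplied wash, after confirming that ethanol has been added to the bottle. Then I will spin the empty column to dry it, since leftover ethanol can hinder later reactions.
6. I will put 30 µL of the kit's elution buffer on the center of the membrane, wait a minute and spin into a clean tube.

Finally, I will measure the DNA concentration and run a small aliquot beside a ladder. If there is one band of the expected size and enough material, I can go on to cloning.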